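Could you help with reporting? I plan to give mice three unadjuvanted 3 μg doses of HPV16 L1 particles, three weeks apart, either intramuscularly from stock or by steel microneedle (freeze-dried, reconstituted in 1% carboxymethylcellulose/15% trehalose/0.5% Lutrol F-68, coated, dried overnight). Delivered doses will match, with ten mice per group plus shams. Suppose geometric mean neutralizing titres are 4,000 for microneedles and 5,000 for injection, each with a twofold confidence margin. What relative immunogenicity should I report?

The ratio of geometric means is 4,000/5,000, or 0.8. I take your twofold margins to be 95% intervals, giving 2,000 to 8,000 for microneedles and 2,500 to 10,000 for injection. For independent groups, the errors combine in quadrature on the log scale, so the margin on the ratio is roughly 2.7-fold.

Only the microneedle particles are freeze-dried and coated, so it is reasonable to wonder whether they lose the conformational epitopes that elicit neutralizing antibodies. Your readout addresses this directly, however. Denatured L1 induces little neutralizing antibody, so a titre of 4,000 without adjuvant means that ample native structure reached the immune system, as is plausible with trehalose protecting the coating during drying. Any partial damage would count against the microneedles, and it is already included in the performance of the preparation you are testing. There is no large shortfall for it to explain.

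Assuming the shams are negative, I would report: "After three matched, unadjuvanted 3 μg doses, coated microneedles induced neutralizing titres comparable to those from intramuscular injection (geometric means 4,000 and 5,000; ratio 0.8, approximate 95% confidence interval 0.3 to 2.1; ten mice per group). No significant difference was detected, although the interval is too wide to establish formal equivalence."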